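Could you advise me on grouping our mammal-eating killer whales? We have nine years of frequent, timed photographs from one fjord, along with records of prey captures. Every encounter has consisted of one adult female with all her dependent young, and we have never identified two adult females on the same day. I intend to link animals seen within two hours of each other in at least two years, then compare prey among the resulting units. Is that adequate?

The telling detail is that each encounter contains just one mother and all her dependants, with no second female that day. Your rule therefore cannot connect two families.

It becomes misleading when years of occasional meetings leave permanent links between merging units, or between matrilines that often separate. That would call for annual association networks and modularity before fixing membership. Your records contain neither meetings between families nor a second matriline within one, so go ahead as planned.

Start by retaining reliable identifications. Find pairs photographed within two hours of each other, keep those qualifying in at least two years, and label each connected set as a unit. List calves seen in only one year alongside their mothers, noting that they have not yet met the rule.

Next, assign each capture to the unit present and compare prey proportions. Allow for captures from the same encounter being correlated, and account for season and year, since available prey may vary. Report the number of encounters behind each unit's estimate.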